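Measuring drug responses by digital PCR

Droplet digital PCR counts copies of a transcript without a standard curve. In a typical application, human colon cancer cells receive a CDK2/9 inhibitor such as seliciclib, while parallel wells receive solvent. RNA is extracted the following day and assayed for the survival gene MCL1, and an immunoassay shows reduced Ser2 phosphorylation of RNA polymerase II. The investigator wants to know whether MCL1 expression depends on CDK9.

A hurried reading would take normal counts to mean independence, or high counts to mean repression. Both can be wrong, however precise the instrument. MCL1 mRNA can drop within hours and regain or pass its control level within a day, while Ser2 phosphorylation is still low. The immunoassay argues against escape from the drug but cannot exclude this rebound. In other systems, including zebrafish larvae redosed with flavopiridol for days, phosphorylation itself can return.

The essential addition is an early harvest. Plate enough wells to collect RNA and protein at, for example, 2, 4, 8 and 24 hours, each with a solvent control. Normalise phospho-Ser2 to total polymerase II and express it as a fraction of the matching control. Read the direction of the MCL1 response at the first time that fraction is clearly under one, and regard a later reversal as possibly compensatory.

Timing is known for few systems and must be established for each cell line. Because the compound also inhibits CDK2, confirm the direction by depleting CDK9 genetically and measuring the protein lost.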